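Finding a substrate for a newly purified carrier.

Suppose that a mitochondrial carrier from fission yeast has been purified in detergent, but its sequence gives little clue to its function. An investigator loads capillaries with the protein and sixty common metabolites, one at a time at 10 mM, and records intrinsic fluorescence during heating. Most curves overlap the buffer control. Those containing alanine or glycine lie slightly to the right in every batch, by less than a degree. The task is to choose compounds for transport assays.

A melting curve moves to the right when an additive favours the folded protein over the unfolded one. Substrate binding can do this, but so can effects unrelated to recognition. For glycine and alanine, 10 mM is enough to produce a nonspecific gain of roughly 0.5–1°C, perhaps half of what a true substrate gives. Consistent batches, chemical resemblance and many inactive metabolites cannot separate these explanations.

The informative control is a change of protein. Select several carriers with established, unrelated substrates, such as oxoglutarate, phosphate and ADP/ATP. Assay every hit on these and the target at 10 and 50 mM in matched buffer, detergent and lipid. Compute ΔTm = Tm(additive) − Tm(no additive) for each protein, with errors from independent preparations.

Compounds that stabilize only the target, or stabilize it far more, advance to liposome assays, which decide whether transport occurs. If every hit stabilizes the other carriers similarly, the search needs a wider library. The effect is unexplained and known from few carriers, so measure it afresh in each detergent.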